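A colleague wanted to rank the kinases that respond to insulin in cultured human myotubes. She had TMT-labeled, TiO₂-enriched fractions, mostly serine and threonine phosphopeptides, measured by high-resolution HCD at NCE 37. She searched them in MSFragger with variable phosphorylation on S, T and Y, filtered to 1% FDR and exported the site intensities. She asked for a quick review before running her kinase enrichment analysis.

Most people would start with her search, perhaps adding labile mass offsets for safety. Both choices leave quantifiable spectra unmatched. At this energy most phosphates dissociate, so candidates carrying intact phosphate contribute little, even for multiply phosphorylated peptides. With TMT, expect offsets alone to match roughly a third more spectra than her settings, and a few percent more than the combination.

She should delete variable phosphorylation and rerun in labile mode, with S/T/Y offsets of 0, 79.96633, 159.93266 and 239.89899. The search needs delta mass localization, a −18.01056 fragment remainder and neutral loss removal, with no diagnostic or peptide remainder ions. She should report shifts as variable modifications and validate with Percolator at 1% FDR. Sites should come from PTMProphet in lability mode, omitting the phosphoric acid loss so that water losses cannot mislead it.

Kinase ranking depends on distinct sites, and many extra spectra will repeat peptides she already has. More matches do not establish better localization either, so she should count confidently localized sites from both searches before ranking.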